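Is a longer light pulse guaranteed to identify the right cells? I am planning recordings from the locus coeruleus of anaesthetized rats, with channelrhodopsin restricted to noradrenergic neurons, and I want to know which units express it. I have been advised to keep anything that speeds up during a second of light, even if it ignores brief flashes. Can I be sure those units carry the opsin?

No, because gap junctions, circuits or heating could also raise firing. Still, follow the advice. Some opsin-expressing neurons in rat locus coeruleus respond slowly, and brief flashes miss them.

Keep units that rise above baseline during 1 s pulses, then try 5–100 ms pulses and note the length each needs. Results differ between labs, so check your preparation in slices, expecting long pulses to excite labelled cells only. Excited unlabelled neighbours would mean reporting slow units separately. Otherwise, include them as provisionally tagged alongside the units that lock.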